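TEV protease is used to cut engineered proteins at a chosen site. Test-tube tables say that methionine can replace the glycine after the cut. Inside mammalian cells, beside a folded domain that probably obstructs access, that swap can almost stop cleavage.

Digital PCR counts a bacterial insert against a reference gene. Replication speeds from other species suggest that position hardly matters in slow growers. Yet one insert near the replication origin can look duplicated against a distant reference, probably because replication is slow too.

Both predictions silently assume the conditions in which their numbers were obtained.

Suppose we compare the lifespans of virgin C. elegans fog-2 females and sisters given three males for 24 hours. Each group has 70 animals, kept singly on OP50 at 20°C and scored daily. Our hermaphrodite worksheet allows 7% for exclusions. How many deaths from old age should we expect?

The worksheet, like the cleavage table and the replication speed, describes different subjects: worms that fertilize themselves. It will make spermless females look equally easy to retain, promising 65 deaths per group.

Their actual hazards have to be learned by observation. Over half of virgins can rupture through the vulva, possibly because of retained oocytes, while only about 1% dry on the wall. Brief mating nearly removes rupture, but about half can then be lost to internal hatching. Expect perhaps 30 deaths per group. Results differ among laboratories, so check locally.

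1. Budget for 40–45% retention, starting about 160 per group if you need 65 deaths.
2. Define rupture beforehand, and log each loss by day and cause.
3. Revise the budget from a pilot followed until every animal has died.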